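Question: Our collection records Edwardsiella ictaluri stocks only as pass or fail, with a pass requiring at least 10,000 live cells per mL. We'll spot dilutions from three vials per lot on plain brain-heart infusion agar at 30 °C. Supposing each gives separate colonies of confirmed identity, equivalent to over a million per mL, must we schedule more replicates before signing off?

Best answer: You are relying on lone cells to grow, and these can fail on a medium that crowded cells make tolerable. E. ictaluri can do this on your agar, forming patches or too few colonies, probably because of peroxide. That is why accurate counts, and recovery tests of selective media, call for agar with bovine liver catalase at 100 U/mL.

To change your decision, however, the error would have to carry a lot across the pass mark. It can only remove colonies, and those you suppose are already a hundred times what you need. Any cells missed would put the true figure further above the line. Three vials agreeing by that margin are enough, so record a pass from the plain plates.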